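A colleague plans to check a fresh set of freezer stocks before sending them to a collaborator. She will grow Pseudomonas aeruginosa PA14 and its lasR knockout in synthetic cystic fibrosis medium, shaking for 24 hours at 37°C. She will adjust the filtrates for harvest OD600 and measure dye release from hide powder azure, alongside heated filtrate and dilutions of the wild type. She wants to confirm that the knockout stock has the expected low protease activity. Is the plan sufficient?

Yes. The thing to check in a plan like this is which strains are being compared. In some clinical backgrounds, hide fails to register the protease loss of a lasR mutant even though casein and elastin degradation fall sharply. The reason is unknown. For a set of patient isolates, I would ask her to judge the loss on one of those substrates and to trust hide only where it agreed.

Her only background is PA14, however, and hide does detect the loss in PA14 grown this way. She is drawing no conclusion about any other isolate, so a second substrate is unnecessary.

Her controls cover the ordinary concerns. Adjusting for OD600 accounts for differences in culture density. Filtrate held at 95°C for 10 minutes shows how much dye comes off without active enzyme, and the wild-type dilutions show that the signal falls when there is less activity.

She should run the hide assay as planned and report the knockout's hide-degrading activity relative to its parent.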